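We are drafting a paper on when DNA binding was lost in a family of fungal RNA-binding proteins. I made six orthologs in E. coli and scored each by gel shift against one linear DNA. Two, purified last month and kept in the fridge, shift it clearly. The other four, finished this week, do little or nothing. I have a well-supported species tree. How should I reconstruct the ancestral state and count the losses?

RNA-binding proteins made in bacteria can arrive loaded with RNA that suppresses their DNA shifts. That RNA may also decay over days in the fridge, so your two positives might simply be your oldest preparations. Reconstructing ancestors now could turn storage time into evolutionary losses.

1. Prepare all six together, and split each for mock incubation or digestion (30 minutes, 37°C, starting with 0.5 units RNase A and 20 units T1 per 500 ng).
2. Require soluble protein, no RNA on a gel, and A260/280 of approximately 0.5–0.7 with digestion products removed. Where this fails, attempt anion exchange or on-column urea (4–8 M) and refolding, although their benefit for DNA binding is untested.
3. Titrate each pair together, controlling with DNA alone, DNA plus each RNase concentration, and both portions without DNA.
4. Score binding when free DNA declines and the controls cannot explain the shifted band. Code any ortholog you cannot clean as unknown.

Then map the new scores by parsimony or likelihood. Masking is poorly characterized and may differ between relatives, so some negatives may well stand.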